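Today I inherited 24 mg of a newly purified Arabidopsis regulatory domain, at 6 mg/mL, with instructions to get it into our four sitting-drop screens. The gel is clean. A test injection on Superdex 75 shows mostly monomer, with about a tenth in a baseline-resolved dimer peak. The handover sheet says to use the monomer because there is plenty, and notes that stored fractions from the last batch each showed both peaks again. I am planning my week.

That last remark tells me the forms trade places, though slowly enough for the column to resolve them. So a tenth may be just the starting point. By the end of the week, dimer could outweigh monomer and cover all four screens, and being plentiful today doesn't make monomer the one that crystallizes.

I'll leave 12 mg undiluted in the cold room. The other 12 mg goes over the column now, with the overlap discarded, trays set immediately, and any surplus snap-frozen.

Each morning for three days or more, I'll inject a fixed volume of the cold sample and compute D/(M + D) from the areas. One overnight reading could miss most of the rise. Once it steadies, I'll run the preparative column with plates already waiting, then set both pools at the same mg/mL and temperature. A growing void peak or shrinking total area would bring that run forward.

I won't recombine the pools or draw on refrigerated ones later, because a form that crystallizes fresh may fail after drifting. There is little precedent to go on, so my own traces and trays must decide.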